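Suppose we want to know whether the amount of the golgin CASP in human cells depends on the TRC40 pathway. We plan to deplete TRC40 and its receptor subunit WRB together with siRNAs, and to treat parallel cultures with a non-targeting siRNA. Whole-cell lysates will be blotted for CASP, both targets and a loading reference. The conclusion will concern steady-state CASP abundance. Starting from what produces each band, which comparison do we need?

Compare normalized CASP in the depleted cells directly with that in the control cells. This follows from how the signal arises.

Within the linear range of a blot, the background-subtracted CASP band is S = k × m × c, where k is the detection efficiency, m is the amount of lysate loaded and c is the abundance of CASP in that lysate. A reference unaffected by the treatment gives L = j × m × r, with its own efficiency j and abundance r. Dividing S by L removes m. Dividing that ratio in depleted cells by the same ratio in controls removes k, j and r, leaving

F = (S/L in depleted cells) / (S/L in control cells).

F is therefore the fold change in CASP abundance.

A further comparison is needed when binding to a charged groove mutant is used to locate a contact. Golgin-84 survives aspartates in the TRC40 groove but is substantially lost with lysines, and CASP binds both variants, so a survivor of one must be tested with the other. Here, no groove residue is changed, and no term in F describes where CASP touches TRC40. Those mutants would add nothing to this measurement.

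1. Treat matched cultures with the targeting or control siRNAs, and harvest them together.
2. Confirm by blot that both TRC40 and WRB are depleted.
3. Measure CASP and the reference on the same membrane, using unsaturated exposures.
4. Calculate F for each independent experiment, and estimate the mean of log F with its confidence interval.

A value of F reproducibly below one means that CASP levels depend on the pathway, directly or indirectly. A value near one means that they hold up at this degree of depletion. Go ahead with the two siRNA conditions and report F.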